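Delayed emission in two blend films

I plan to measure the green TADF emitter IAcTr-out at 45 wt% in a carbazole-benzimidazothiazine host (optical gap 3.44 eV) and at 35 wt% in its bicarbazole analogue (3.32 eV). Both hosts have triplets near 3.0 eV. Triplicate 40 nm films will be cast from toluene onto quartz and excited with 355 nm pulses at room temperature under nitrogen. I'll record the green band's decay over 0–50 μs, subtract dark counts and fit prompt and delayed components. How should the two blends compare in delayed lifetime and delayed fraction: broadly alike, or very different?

Let's start with what else the laser does. At 355 nm we supply 3.49 eV, enough to excite both hosts, so could their afterglow masquerade as delayed emission? At 35 to 45 wt%, nearly every host molecule has an emitter within roughly a nanometre, so its excitation should transfer rapidly. Host triplets near 3.0 eV also drain downhill to the green emitter, at roughly 2.4 to 2.6 eV. Any remaining room-temperature host phosphorescence should be far too weak to compete, and that gap, around twenty times thermal energy, prevents appreciable return transfer.

The hosts also provide a polar environment and set the emitter spacing, which can shift the singlet-triplet gap and self-quenching. A shift of roughly 20 meV could change reverse intersystem crossing twofold, but a tenfold change needs about 60 meV. With related hosts and so much emitter in both films, we expect the smaller effect. Bicarbazole could act as an exciplex donor, but it would have to outcompete the emitter's own strong donor.

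Now we check the dull ingredients. Quartz contributes little light, residual toluene has too high a triplet to quench, and nitrogen suppresses oxygen quenching equally in both thin films. Dark subtraction removes the detector floor without favouring either blend.

We should expect broadly alike decays, each with a nanosecond prompt component and a microsecond delayed component from IAcTr-out. Delayed lifetimes should agree within roughly a factor of two, with comparable delayed fractions. Any modest difference could reflect loading as well as host, since we changed both.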